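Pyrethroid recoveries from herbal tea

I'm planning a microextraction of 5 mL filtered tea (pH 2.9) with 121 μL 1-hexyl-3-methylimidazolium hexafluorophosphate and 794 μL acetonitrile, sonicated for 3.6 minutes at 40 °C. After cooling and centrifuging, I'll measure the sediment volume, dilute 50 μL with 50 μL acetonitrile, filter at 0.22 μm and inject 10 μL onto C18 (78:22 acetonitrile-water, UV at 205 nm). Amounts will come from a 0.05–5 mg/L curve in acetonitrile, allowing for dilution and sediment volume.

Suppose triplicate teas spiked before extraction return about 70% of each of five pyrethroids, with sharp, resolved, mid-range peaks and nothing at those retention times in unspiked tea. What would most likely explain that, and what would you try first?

Let's work backwards from the missing 30%. Clean blanks and sharp peaks tell us that the chromatography works, but our standards never go through the extraction, so the curve cannot correct for anything lost there.

Could tea components be suppressing the signal? We are measuring UV absorbance, so there is no ionisation to suppress. A co-eluting absorber would normally add signal and appear in the unspiked tea. Removing 30% from five resolved, mid-range peaks would take a gross detector or baseline problem, which is unlikely here.

Could the filter be taking them? Pyrethroids readily stick to membranes from water, but we are filtering them in ionic liquid and acetonitrile, which should keep adsorption small. Liquid held up in the filter costs us volume without changing concentration.

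That leaves the transfer into the sediment. Roughly 30 μL of this ionic liquid can dissolve in 5 mL of water, and probably more with our 14% acetonitrile, which also makes the upper phase a better solvent for pyrethroids. If we collect roughly 70 μL under 5.8 mL, even a distribution ratio of 200 gives only about 70% recovery. Fine droplets left suspended or on the walls would remove all five compounds about equally. Measuring the sediment tells us how much we collected, but accounts for none of the analyte left behind.

So we most likely have a real extraction yield of about 70%, and uncorrected results would read about 30% low. We should first re-extract the supernatant in its original tube with fresh ionic liquid, and alongside that spike a blank extract before filtration. We expect much of the missing material in the second extract and nearly 100% from the late spike. We can then try longer cold centrifugation, more ionic liquid or less acetonitrile, and calibrate with spiked blank tea taken through the whole procedure.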